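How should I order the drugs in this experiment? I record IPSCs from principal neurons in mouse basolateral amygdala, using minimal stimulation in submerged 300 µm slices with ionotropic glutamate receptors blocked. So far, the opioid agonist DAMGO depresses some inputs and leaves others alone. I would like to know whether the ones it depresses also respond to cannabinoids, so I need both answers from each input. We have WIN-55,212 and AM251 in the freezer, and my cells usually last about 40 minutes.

**Best answer:** Try WIN first, as a pulse short enough to wash out. The customary application of ten minutes or more reverses poorly because WIN is lipophilic, and chasing it with AM251 would mean testing DAMGO with CB1 receptors blocked. Sorting inputs takes only a detectable dip.

1. Run the bath at 10-12 ml/min and about 32 °C. Collect five minutes of baseline, stimulating every 10 seconds.
2. Give 1 µM WIN for 2 minutes, and switch it off even if the IPSC is still shrinking.
3. Average the sweeps across the dip, failures included, and compare them with baseline windows of equal length. Expect sensitive inputs to lose roughly 40%, with plenty of scatter.
4. Wash in plain ACSF for about five minutes.
5. Add DAMGO once the mean sits steadily in its baseline range. Otherwise, keep washing or drop the cell.

The evidence for this recovery is thin and comes from rat hippocampus, so pilot the pulse and wash in your amygdala slices. If they do not recover, move WIN to the end. Since opioid and CB1 signaling may interact, also give DAMGO first in some cells.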